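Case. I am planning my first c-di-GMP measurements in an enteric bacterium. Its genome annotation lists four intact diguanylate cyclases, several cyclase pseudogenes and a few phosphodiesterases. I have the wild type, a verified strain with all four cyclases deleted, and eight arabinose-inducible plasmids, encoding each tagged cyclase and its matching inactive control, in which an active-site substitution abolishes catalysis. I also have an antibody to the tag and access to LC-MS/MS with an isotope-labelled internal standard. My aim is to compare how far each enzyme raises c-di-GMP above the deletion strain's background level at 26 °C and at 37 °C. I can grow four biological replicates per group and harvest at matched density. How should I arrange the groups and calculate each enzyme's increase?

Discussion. The natural arrangement is to put all eight plasmids into the deletion strain and subtract each inactive control from its active partner. That matches arabinose, antibiotic and protein burden nicely. It only answers your question, though, if the inactive protein leaves the background alone, so let's see whether it would.

Residual catalysis is excluded by your description. But the protein still folds and binds things, and I know that many cyclases have an inhibitory site that binds c-di-GMP separately from the active site. An overexpressed dead enzyme could shelter the nucleotide from phosphodiesterases, and extraction would release it for counting. That would raise the control and shrink your calculated increase, differently for each enzyme and temperature.

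This worry disappears if the deletion strain makes no c-di-GMP. Can we assume that? You removed the four annotated intact genes, but a pseudogene with an early stop can still yield a catalytic domain by restarting translation downstream. A dead cyclase might even pair with such a fragment and alter its activity. So a shifted control is a real risk, although results differ between labs and I can't say it will happen. Your internal standard wouldn't correct it, because the extra nucleotide would really be there.

Could the plasmid-free deletion strain be the baseline instead? It lacks the vector and antibiotic exposure, so I'd add the empty vector. That gives nine plasmid strains in the deletion background, plus wild type and the plain deletion as references. Grow all eleven with the same arabinose at both temperatures on four separate days, making 88 samples harvested at matched density. Blot the tag from those cultures, so that a temperature effect on abundance isn't mistaken for one on activity.

Normalize c-di-GMP to total protein and use differences, since ratios to a background near zero are unstable. Report each inactive strain against empty vector as a result in its own right. Then calculate each enzyme's increase as active minus empty vector from the same day and temperature, and compare those four differences between 26 °C and 37 °C.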